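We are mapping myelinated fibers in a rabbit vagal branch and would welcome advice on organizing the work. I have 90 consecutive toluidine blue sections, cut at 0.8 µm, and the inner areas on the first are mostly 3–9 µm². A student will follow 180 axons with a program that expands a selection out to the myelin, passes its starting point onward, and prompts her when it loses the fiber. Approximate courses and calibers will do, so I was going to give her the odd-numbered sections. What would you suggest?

Give her all 90 sections, aligned and in order. By d = 2√(area/π), your axons are about 2–3.4 µm across inside, below the roughly 4 µm size where passing seeds onward becomes troublesome. A small bend, altered profile or alignment error can put the point outside the interior. Doubling the gap more than doubles the chance of a prompt at each step, so the odd-numbered set would probably give her about a third more corrections overall, however approximate the map.

Capture grayscale images at around 0.2 µm per pixel, which puts ten pixels across your finer axons. Have her propagate each fiber and draw circles where there is too little interior to fill. She should then check for sideways jumps, sudden area changes and selections lying in pale spaces between sheaths.

The size of the penalty is not well established across nerves and programs. Before dropping any slides, let her trace the same representative fibers through one short segment using every section, every second and every third. Judge by the total prompts for that segment.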